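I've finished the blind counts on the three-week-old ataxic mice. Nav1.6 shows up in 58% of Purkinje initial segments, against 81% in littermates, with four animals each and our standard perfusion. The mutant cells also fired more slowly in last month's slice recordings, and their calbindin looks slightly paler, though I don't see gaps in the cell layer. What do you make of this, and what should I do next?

Restain before concluding that Nav1.6 is lost or even reduced. Nearly all control Purkinje segments should label by three weeks, so 81% suggests under-detection, probably through PFA fixation or a weak antibody. This can affect genotypes unequally despite blind counting, so the whole deficit could vanish.

1. Check that the difference holds across individual animals and doesn't follow perfusion or staining day.

2. Perfuse new littermate pairs with PBS, then 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0, postfixing overnight in the same fixative. Glyoxal alone may not suffice, so pilot Nav1.6 antibodies on controls. Meanwhile, restain spare sections with and without retrieval (0.2 mg/ml pepsin in 0.2 M HCl, 5 to 10 minutes, 37°C). If controls stay low, try 1 to 2% PFA and postfix for an hour at most.

3. Identify segments by the surrounding Kv1.2-positive basket cell pinceau, since ankyrin-G crowds the granule layer. Check that both genotypes have pinceaux, then recount. Measure Nav1.6 intensity and segment length within ankyrin-G outlines, comparing animals in matched lobules. With detection fixed, normal ankyrin-G with less Nav1.6 suggests a channel deficit, while loss of both suggests a disrupted segment.

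4. Quantify calbindin, Purkinje density and molecular layer thickness. Pallor could reflect stress, delayed maturation or staining variation, and doesn't establish cell loss.

5. Reanalyse your recordings for spike threshold and maximum upstroke rate. A higher threshold and slower upstroke would justify measuring transient and resurgent sodium currents, which can fall even with normal staining.

If the deficit holds, examine mice before ataxia begins to help separate an early cause from a consequence of sick cells.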